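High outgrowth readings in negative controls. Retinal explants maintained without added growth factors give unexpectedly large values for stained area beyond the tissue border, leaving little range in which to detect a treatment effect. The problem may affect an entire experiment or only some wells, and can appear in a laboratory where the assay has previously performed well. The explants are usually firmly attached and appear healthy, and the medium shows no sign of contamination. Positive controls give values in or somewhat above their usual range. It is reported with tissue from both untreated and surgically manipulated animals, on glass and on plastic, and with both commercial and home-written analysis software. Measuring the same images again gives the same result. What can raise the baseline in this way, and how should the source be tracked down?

The likeliest cause is that the measurement includes something other than axons, usually migrating glia or background staining. Real growth from an unintended stimulus comes next. Repeatable analysis does not exclude either, since a wrong mask is wrong every time.

Start by overlaying the detection mask on raw images from high wells and from an earlier good run, displayed identically. Then count fibers by hand, blinded, at about 250 µm from the edge. Normal counts with high area indicate an artifact or cell spread, while high counts indicate real growth if the fibers are GFAP-negative.

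- Broad, flat shapes containing nuclei indicate migrating cells, which GFAP or vimentin staining will usually confirm. Glia also extend long processes with no visible nucleus, and some express βIII-tubulin, so they can pass for axons, particularly after retinal ischemia, which increases their outgrowth. Remove serum, shorten the culture, and score only thin βIII-tubulin-positive, GFAP-negative fibers. Resolve overlaps by confocal, since axons often run along glia and deleting all GFAP-positive pixels would remove them too.
- Haze or speckles indicate concentrated antibody, drying, aggregates or changed exposure. Run a control without primary and a coated well without tissue, then titrate and spin the antibodies. Automatic thresholds can promote noise in nearly empty images, so set a fixed threshold from controls.
- A bright collar indicates flare or a border drawn inside flattened tissue. Define the border from the nuclear stain and exclude the first 50 to 100 µm.
- True axons throughout an experiment suggest richer conditions, such as a new supplement or laminin lot, Matrigel, or longer culture. Compare old and new materials on pieces of one retina, changing one component at a time.
- True axons in particular animals suggest younger tissue or prior conditioning. Nerve injury, lens injury and ocular inflammation can all prime growth, so match ages and include naive animals, as fellow eyes can also respond.

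For scattered high wells, map values by plate position, animal and handling order. Edge effects suggest evaporation, proximity to treated wells suggests carryover, and a link with explant size or retinal region calls for standardized punches.

If the growth is real and persists, reduce laminin stepwise from about 10 to 1 µg/mL or fix a day or two earlier, choosing the condition that best separates the controls. Existing experiments can often be rescued by counting crossings farther out, with the same rule applied to every group, though distance alone may not exclude glia.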